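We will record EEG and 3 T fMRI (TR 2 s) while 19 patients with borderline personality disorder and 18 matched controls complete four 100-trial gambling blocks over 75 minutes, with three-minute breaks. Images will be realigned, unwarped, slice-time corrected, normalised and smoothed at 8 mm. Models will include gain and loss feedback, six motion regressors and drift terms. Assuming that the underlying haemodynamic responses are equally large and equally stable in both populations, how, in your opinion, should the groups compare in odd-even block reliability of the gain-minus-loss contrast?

Odd-even reliability compares each person's gain-minus-loss estimate from blocks one and three with the estimate from blocks two and four. It depends on how large the stable differences between people are relative to measurement noise. Here each half contains 200 trials and roughly 1,000 volumes, and interleaving the blocks spreads fatigue and scanner drift across both halves.

Abrupt head movement could add noise over 75 minutes, and realignment and six motion regressors do not fully remove its effects. To separate the groups, however, it would have to be extensive or tied to one kind of feedback, and appreciably worse in one population. Even a few dozen disturbed volumes would be only a few percent of each half. Movements unrelated to outcome fall on gains and losses alike, adding some variance without consistently biasing their difference. Nothing described suggests the heavy, unequal movement needed, and the usual framewise displacement summaries would reveal it.

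I would therefore expect similar reliability in patients and controls, given a comparable spread of individual responses. The coefficients may be only moderate in both groups, because subtracting two correlated responses removes much of their stable variance. Report an intraclass correlation for each group in predefined regions such as the ventral striatum, with a confidence interval for the difference. With 19 and 18 participants, a gap of roughly 0.2 to 0.3 between moderate coefficients could easily arise by chance.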